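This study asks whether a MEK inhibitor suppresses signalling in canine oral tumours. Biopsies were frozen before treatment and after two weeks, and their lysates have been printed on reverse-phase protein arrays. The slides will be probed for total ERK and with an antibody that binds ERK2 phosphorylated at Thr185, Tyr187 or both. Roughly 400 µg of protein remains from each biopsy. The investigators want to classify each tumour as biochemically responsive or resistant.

**Primary endpoint.** We will measure each dog's change in doubly phosphorylated ERK2. Array intensity will be secondary because it includes singly phosphorylated protein, which may accumulate as the double form disappears. An unchanged spot therefore cannot establish resistance.

**Measurement.** We will digest 150 µg per biopsy with trypsin, which leaves both sites on one peptide, after verifying that the array antibody binds that fragment. Each digest will receive identical amounts of heavy standards for each phosphoform and an unmodified ERK2 peptide. The array antibody, coupled to beads, will recover the phosphopeptides, and separate beads will recover the unmodified peptide. Mass spectrometry will resolve the forms.

**Calculation.** With R defined as endogenous intensity divided by standard intensity, each form's corrected change is:

(R after / R before) ÷ (unmodified R after / unmodified R before)

**Interpretation.** Single and double forms will be tabulated separately and judged against variation between duplicate captures. Opposing changes are unproven in these tumours, and this table will reveal whether they occur. Site assignments will require MS/MS.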